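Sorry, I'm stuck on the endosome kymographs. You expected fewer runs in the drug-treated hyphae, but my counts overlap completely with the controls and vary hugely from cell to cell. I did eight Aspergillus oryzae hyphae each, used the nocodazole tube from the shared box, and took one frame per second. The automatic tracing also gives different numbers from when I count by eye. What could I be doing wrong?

My best bet is that the nocodazole isn't working, with slow imaging adding scatter. Losing microtubules should stop nearly all long endosome runs, which would be obvious even with eight hyphae.

1. The drug may be bad or too dilute. A shared tube has an uncertain history, and fungi often need more than mammalian cells. Make fresh stock at 10 mg/ml in DMSO, freeze single-use aliquots, and try 10 and 30 µg/ml in medium for 30 minutes. If you film within minutes of dosing, also try 100 µg/ml, since Podospora can need about that much to lose its microtubule bundles quickly, and surviving bundles could still carry cargo. That may not hold for A. oryzae, so check with tagged tubulin if you can. Check for crystals, match the DMSO in controls at 1% or less, and keep the drug present during imaging.

2. One frame per second is too slow. Endosomes travel around 2 µm per second, so runs break into dots that you and the software join differently. Record a single plane at five to ten frames per second for 30 seconds.

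3. The hyphae may not be comparable. Use growing tips of similar age at 28 to 30 °C, and trace the same region, such as 10 to 40 µm behind the tip, with a line as wide as the hypha.

4. You and the software may define runs differently. Set one rule, such as at least 2 µm in one direction at over 0.5 µm per second, and report runs per micrometre per minute. Check the tracing against five kymographs scored blind, and count by hand if they still disagree.

The quickest test is to film a few hyphae at the faster rate before and after treatment with DMSO, the old tube or fresh stock at the same dose. If only fresh stock stops the runs, the tube was the problem. If both do, it was the imaging or the original dosing. If neither does even at the top dose, try benomyl at about 5 µg/ml, ideally with a tagged tubulin strain to confirm that the microtubules disappear.

Once it works, collect about ten hyphae per condition on each of three days. I wouldn't spend more time recounting the existing movies.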